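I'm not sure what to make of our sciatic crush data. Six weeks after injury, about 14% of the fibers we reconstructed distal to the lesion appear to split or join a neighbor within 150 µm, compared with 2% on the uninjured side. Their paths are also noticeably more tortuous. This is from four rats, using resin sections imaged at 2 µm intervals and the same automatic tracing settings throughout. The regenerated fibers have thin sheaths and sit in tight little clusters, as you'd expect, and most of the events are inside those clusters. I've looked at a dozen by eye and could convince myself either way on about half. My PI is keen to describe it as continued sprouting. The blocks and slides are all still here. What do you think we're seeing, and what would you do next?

My best bet is that most events are tracing errors, because thin, touching sheaths let the software merge neighbors. If it carries seeds between images, your 2 µm steps also make axons under about 4 µm easier to miss. Identity swaps would also inflate tortuosity, although regenerated fibers do wander. Some branches may be real, but could date from the initial regeneration.

- First, compare splits with joins, reading distally. Similar numbers, or splits that promptly rejoin, suggest errors.
- Reimage about 30 random events plus uninjured controls at 100x oil, including any intervening sections, and score them blind. Real branches arise at nodes, and both daughters should persist.
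- Trace a short stretch at 0.8 to 1 µm spacing, recutting if necessary. Events that appear only when you drop alternate sections are probably errors.
- Retune the tracing against hand-traced clusters, then recalculate both measures per rat.
- For unresolved clusters, use electron microscopy on the remaining blocks to see whether single profiles contain several axons.

I'd hold off on "continued sprouting," which needs evidence of ongoing growth, such as growth cones or additional time points.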